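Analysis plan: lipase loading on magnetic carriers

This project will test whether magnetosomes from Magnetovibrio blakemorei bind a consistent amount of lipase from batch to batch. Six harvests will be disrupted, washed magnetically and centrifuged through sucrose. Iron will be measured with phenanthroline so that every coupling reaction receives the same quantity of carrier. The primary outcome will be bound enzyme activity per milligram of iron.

Batches will qualify for normalization only after lysis has been assessed. Intact bacteria can copurify with the carrier, contributing enclosed crystals and other cellular iron. A poorly lysed batch would thus seem plentiful while supplying too few free particles.

We will obtain the surviving fraction, u, from counts made with a permeant DNA stain before and after disruption, aiming for 0.01 or less. Each product will be surveyed across many low-magnification electron micrographs, and any containing cells will be disrupted and purified again.

We will report the possible ratio of assayed iron to free carrier iron as 1 + k × u / [f × (1 − u)]. Recovery of cells relative to carrier, k, will span 0–1. Magnetite's fraction of cellular iron, f, will provisionally span 0.25–0.45, although this species may differ. Equal recovery at 90% lysis implies a 25–45% overstatement.

Differences within the calculated range will not be attributed to binding capacity. Because these bounds are unvalidated, we will also check whether renewed disruption and washing removes more iron and cells than washing alone.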